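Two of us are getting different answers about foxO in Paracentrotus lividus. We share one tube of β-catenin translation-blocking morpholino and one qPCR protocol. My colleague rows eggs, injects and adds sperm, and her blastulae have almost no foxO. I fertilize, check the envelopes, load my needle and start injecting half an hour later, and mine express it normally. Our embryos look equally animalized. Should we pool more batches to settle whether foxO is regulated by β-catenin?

Keep the results separate, because pooling would average two different experiments. Your colleague blocks the burst of β-catenin synthesis that follows fertilization, whereas you let it begin. About 20 minutes of synthesis is sufficient to activate foxO and other skeletogenic genes to approximately control qPCR levels in your species. The morpholino leaves that protein intact, and it probably persists longest in the skeletogenic micromeres. Either schedule causes animalization, which explains why your dishes look alike.

To confirm this, have one person inject a single batch at one dose, treating some eggs before adding sperm and others 30 minutes afterward. Reserve uninjected siblings. Run foxO, alx1, foxA and gcm at roughly 10 and 15 hours. The check is worthwhile because the short window was defined by releasing a morpholino with light, and its application to injection is an inference.

If foxA and gcm drop more than twofold on both schedules while foxO and alx1 vanish only on hers, conclude that the skeletogenic genes need β-catenin but only a short period of its production. Use her order of work for future dependence tests.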